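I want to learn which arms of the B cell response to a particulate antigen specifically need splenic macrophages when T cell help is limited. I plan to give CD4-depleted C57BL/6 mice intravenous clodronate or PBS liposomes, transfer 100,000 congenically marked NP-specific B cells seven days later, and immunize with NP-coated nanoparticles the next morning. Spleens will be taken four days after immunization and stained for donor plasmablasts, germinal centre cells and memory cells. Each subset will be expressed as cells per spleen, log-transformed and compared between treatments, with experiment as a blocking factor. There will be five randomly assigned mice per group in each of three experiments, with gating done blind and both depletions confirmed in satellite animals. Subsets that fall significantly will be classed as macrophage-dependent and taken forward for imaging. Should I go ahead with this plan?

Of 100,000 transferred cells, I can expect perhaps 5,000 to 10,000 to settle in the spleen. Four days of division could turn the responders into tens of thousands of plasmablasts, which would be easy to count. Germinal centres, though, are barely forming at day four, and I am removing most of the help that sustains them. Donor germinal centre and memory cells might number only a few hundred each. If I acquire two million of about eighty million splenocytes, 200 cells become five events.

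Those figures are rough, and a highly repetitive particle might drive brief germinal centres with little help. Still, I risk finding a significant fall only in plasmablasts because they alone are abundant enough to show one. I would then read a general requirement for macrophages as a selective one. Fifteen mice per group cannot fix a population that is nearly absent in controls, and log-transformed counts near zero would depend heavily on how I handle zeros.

What else could lower a count per spleen? Each count is the total number of B cells multiplied by the subset's share of them. If treatment cut that total threefold, subsets with unchanged shares would all look macrophage-dependent.

The drug's short life would not predict this, but limited experimental evidence suggests that the whole splenic B cell pool can shrink and still be small twelve days after dosing, which is my harvest day. Laboratories differ on this, so I must check my own mice.

I will keep the schedule, count total B cells with beads in every spleen, and report them by treatment. If they fall, my main comparison will be each subset's frequency among B cells. Because transfer follows depletion, donor cells might not shrink with the host pool, so I will include unimmunized recipients of both treatments and normalize to their donor counts instead if the two diverge. Subsets too sparse in controls will be recorded as untestable, and only those still reduced after normalization will go to imaging.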